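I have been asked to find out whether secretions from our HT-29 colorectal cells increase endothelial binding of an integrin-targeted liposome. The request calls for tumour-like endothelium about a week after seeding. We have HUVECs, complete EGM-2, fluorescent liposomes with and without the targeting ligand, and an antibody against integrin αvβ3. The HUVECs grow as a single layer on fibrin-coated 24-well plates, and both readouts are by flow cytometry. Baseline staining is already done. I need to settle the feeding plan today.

My first thought is equal parts tumour-conditioned and endothelial medium. Is there any reason to go lower?

There would be if these were self-assembled endothelial-fibroblast vessels inside a gel that had to carry flow. At half strength or more, those networks become so distorted that perfusion is unreliable, even while αvβ3 looks better in plates. For them I would start near one-third and let dextran passage decide.

But my cells are a single layer, and the fibrin is only a coating. There are no lumens to keep open and no fibroblast-laden gel to pull off a wall. The liposomes reach the cells from a pipette. That dose limit need not apply, so I will use equal parts.

1. I will grow about one million HT-29 cells in 20 mL of medium for five days, then spin out the debris. A flask of the same medium without cells will sit alongside.
2. I will mix each of these 1:1 with endothelial medium containing double-strength supplements, so that final supplement levels are normal. The cell-free mixture accounts for carried-over serum and base medium.
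3. I will seed the HUVECs in complete EGM-2, start the mixtures at 48 hours and replace them every two days. Some wells will stay in ordinary medium as a baseline, and added VEGF and FGF will be the same in every group.
4. On day seven I will check that the layers are healthy, then add targeted or untargeted liposomes at matched concentrations for the same time.
5. I will wash, detach gently and measure fluorescence in live cells, staining parallel wells for αvβ3.
6. I will repeat this with independent batches of conditioned medium.

The comparison that answers the request is whether conditioning raises targeted binding more than untargeted binding. I can start the flasks this afternoon.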